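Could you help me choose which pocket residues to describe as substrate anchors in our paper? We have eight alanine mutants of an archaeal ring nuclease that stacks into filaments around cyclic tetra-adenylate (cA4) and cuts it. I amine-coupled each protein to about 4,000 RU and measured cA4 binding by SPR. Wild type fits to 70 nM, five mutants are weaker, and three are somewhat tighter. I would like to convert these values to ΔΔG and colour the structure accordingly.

Remeasure the panel with non-cleavable, fully 2′-fluoro cA4 before calculating any energies. At your loading, neighbouring proteins may assemble and cut cA4, and the fit counts departing products as dissociation. Affinity can look tens of times too weak, so a mutation that merely slows catalysis can seem to improve binding.

First confirm by HPLC that the analogue survives incubation with the enzyme. Then couple wild type at six densities, using twofold dilutions from 1 µM to about 30 nM. Run both ligands over each surface and plot the 1:1 fitted KD against immobilised RU.

Turnover is indicated if the cA4 value drops with loading while the analogue's holds steady. The low-density plateau is your intrinsic wild-type KD. Check that the analogue matches it, because fluorination can alter binding.

Now measure every mutant with the analogue and calculate ΔΔG = RT ln(KD,mutant/KD,wild type). Include any mutants that look monomeric, since they may still assemble transiently. Do not rescale your existing numbers: evidence for this bias is limited to one protein, and each mutant may cleave at a different rate.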